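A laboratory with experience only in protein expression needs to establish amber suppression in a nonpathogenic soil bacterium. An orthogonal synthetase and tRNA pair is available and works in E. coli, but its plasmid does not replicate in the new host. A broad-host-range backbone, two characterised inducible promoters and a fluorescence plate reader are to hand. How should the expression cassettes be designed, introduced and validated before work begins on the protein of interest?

I would put the pair on the broad-host-range backbone with host-compatible expression signals, then validate it using superfolder GFP. Orthogonality in E. coli doesn't guarantee orthogonality in the new host.

1. Establish antibiotic selection and introduce the empty backbone by electroporation, falling back on conjugation. Test both promoters with ordinary GFP, switching to mCherry if autofluorescence is high.
2. Put the synthetase under the tighter promoter, with a suitable ribosome binding site and codon usage.
3. Express the tRNA using a native tRNA gene's promoter, flanks and terminator to support processing. Retain its encoded CCA end.
4. Put His-tagged GFP under the second promoter, with amber at a permissive site such as 150. Build matching stop-free, synthetase-free and tRNA-free controls, and sequence everything.
5. Test three transformants with and without the noncanonical amino acid, starting at 1 mM, and titrate synthetase induction. Follow growth and fluorescence per OD, aiming for roughly tenfold amino acid dependence.
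6. Confirm incorporation by mass spectrometry of purified GFP before moving to your protein.

Signal that needs the tRNA but not its synthetase indicates charging by host enzymes, so try another pair. If there is no signal, check tRNA processing by northern blot and synthetase expression by western blot, then investigate amino acid uptake. Keep purification tags C-terminal to exclude truncated products.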